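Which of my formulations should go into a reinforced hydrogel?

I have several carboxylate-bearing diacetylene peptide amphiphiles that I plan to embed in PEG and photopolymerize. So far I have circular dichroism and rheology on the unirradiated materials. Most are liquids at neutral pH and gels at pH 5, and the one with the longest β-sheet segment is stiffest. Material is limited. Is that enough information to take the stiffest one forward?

Best answer: Spend a little material measuring the reaction first. Your data describe assembly, whereas polymerization appears to depend on a precise monomer orientation. Acidifying or extending the β-sheet segment can strengthen assembly while reducing polymer formation, so your stiffest candidate could reinforce poorly.

Make each candidate at roughly 5 mM in water at pH 7, adding no salt. An easily pipetted liquid is fine, as it can already be full of fibers. Prepare pH 5 and 9 versions too. Collect spectra over exposures from 30 seconds to an hour, and rank them by absorbance area between 400 and 700 nm. A high A640/A530 additionally indicates ordered blue polymer, although neither metric gives absolute conversion.

Fine-tune the winner's pH and bring all hydrogel ingredients to that value before combining them. Confirm the benefit by measuring modulus before and after UV against a nonpolymerizing control.

Neutral pH is only a starting guess with limited evidence behind it. Other molecules, particularly cationic ones, may prefer something else, so rescreen whenever you change sequence, salts or lamp.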